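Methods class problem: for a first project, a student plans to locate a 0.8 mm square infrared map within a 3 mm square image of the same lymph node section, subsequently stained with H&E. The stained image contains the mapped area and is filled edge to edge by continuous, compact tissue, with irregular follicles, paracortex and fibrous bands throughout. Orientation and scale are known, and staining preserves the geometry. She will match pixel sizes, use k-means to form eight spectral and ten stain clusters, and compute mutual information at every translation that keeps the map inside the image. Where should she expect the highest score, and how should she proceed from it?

Let's start with what the score rewards. Mutual information is high when knowing a pixel's spectral cluster helps us predict its stain cluster. The labels need not correspond one to one, so eight against ten is no obstacle. We do need both methods to respond to the same structures, and they should: packed lymphocytes and collagenous bands differ in infrared absorption as well as in staining. With orientation, scale and geometry fixed, one of our translations will line those structures up.

Could a wrong position win? Scores can be distorted when the overlap changes, but we keep the whole map inside the image, so every comparison uses the same number of pixels. Blank slide can also mislead, because a strong boundary between tissue and background may match a similar boundary elsewhere. Here compact tissue fills the image, and therefore the map too. The score is also capped by the label entropy of each window, which would handicap a nearly uniform true site, but we have a mixture of structures throughout.

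That leaves chance agreement. Even if we assume coarse 25 µm pixels, we have about a thousand of them for an 80-cell joint histogram. Neighboring pixels are correlated, so we should expect some secondary peaks where one follicle lands on another. However, the follicles are irregular, and a wrong shift is unlikely to align their outlines, the paracortex and the fibrous bands all at once across 0.8 mm.

We therefore expect the highest score at the true location, to within a pixel or so, with little risk of a false maximum. She should take the top-scoring translation, view the overlay as usual and carry on with her analysis.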